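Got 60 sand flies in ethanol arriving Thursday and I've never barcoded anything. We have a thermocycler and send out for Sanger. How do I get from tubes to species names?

Extract DNA, amplify the 658 bp COI barcode, sequence both strands and compare with references. Try eight flies first.

- Store them at minus 20 °C. Save each head and abdominal tip for slide mounting, since these carry the identifying characters.
- Dry off the ethanol and extract the thorax and legs with a tissue column kit, digesting overnight and eluting in 30 to 50 µl. Include an extraction blank.
- Order primers LCO1490 and HCO2198 now. Use 0.4 µM each and 2 µl DNA in 25 µl reactions with hot start master mix, alongside water and known insect DNA controls.
- Run 95 °C for 3 minutes, then 35 cycles of 95 °C for 30 seconds, 48 °C for 45 seconds and 72 °C for 60 seconds, finishing with 5 minutes at 72 °C.
- Look for a band near 710 bp on a 1.5% gel, then send products for cleanup and sequencing. For faint bands, try 45 °C annealing and 40 cycles.
- Trim and assemble reads, check for stop codons using the invertebrate mitochondrial code, and search BOLD and GenBank.

A match of 98% or better, clearly ahead of other species, supports a provisional name. Check that independent records of that species also match, since even a perfect hit can be mislabelled. Some sand flies share barcodes or lack references, so key out ambiguous specimens and a few from each sequence cluster.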